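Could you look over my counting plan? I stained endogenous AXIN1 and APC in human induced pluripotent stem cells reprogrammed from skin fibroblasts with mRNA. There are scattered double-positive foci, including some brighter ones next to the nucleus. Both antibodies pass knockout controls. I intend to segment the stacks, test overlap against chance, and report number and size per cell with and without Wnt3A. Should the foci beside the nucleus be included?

Include them and proceed as planned. Such bodies need separate scoring in HEK293 cells and their derivatives, where adenoviral E1B-55k can pull endogenous destruction complex proteins into a large perinuclear aggregate. Even there, reports vary, so check by co-staining if you ever use those lines. Your fibroblast-derived stem cells have no E1B-55k to stain or deplete, and position alone is no reason to discard a focus. Apply the same segmentation to both conditions, and describe the foci as candidate complexes, since native ones may fall below confocal resolution.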